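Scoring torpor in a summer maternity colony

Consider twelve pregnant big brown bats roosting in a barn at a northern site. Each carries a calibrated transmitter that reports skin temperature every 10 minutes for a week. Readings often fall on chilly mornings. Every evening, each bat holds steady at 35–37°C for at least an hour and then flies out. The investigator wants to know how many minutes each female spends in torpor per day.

The usual approach takes skin temperature just before emergence as normal, which fails when bats still read cold at departure. The cutoff then sinks and hides torpor. Such records call for another anchor, such as each bat's 80th percentile, checked to be warm.

These females, however, reach a steady 35–37°C before every departure, so the usual anchor is sound. Subtract a stated margin, such as 3°C, from each bat's pre-emergence temperature. Score runs of two or more readings below that cutoff as torpor, and total their minutes for each day.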